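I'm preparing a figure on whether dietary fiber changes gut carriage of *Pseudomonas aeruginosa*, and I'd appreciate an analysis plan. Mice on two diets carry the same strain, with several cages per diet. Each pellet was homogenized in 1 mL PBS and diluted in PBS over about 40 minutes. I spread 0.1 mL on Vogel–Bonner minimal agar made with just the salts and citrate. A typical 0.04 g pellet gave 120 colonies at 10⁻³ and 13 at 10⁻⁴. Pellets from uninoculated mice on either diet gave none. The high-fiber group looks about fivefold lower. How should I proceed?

Use the counts as they stand and compare the diets on a log scale. Half an hour or so in PBS is a concern when *P. aeruginosa* is subsequently plated on LB containing triclosan, because viable cells can then fail to form colonies, to a degree that varies with strain and apparently with density. Your agar contains no triclosan. It selects by metabolism, and PBS exposure of about this length is not by itself expected to lower counts. There is no reason to change the buffer or apply a recovery factor.

1. Choose a plate with well-separated colonies for each pellet, ideally about 30 to 300, and use the same rule for both diets.
2. Check neighboring dilutions as you normally would to catch pipetting mistakes. Your 120 and 13 fit a tenfold step.
3. Calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams). Your example gives 120 × 1,000 × 1 ÷ (0.1 × 0.04), or 3 × 10⁷ CFU/g.
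4. Flag samples without colonies as below detection instead of entering zero. For a 0.04 g pellet, one colony from 0.1 mL of undiluted homogenate corresponds to 250 CFU/g.
5. Take log₁₀ of each load. Cage mates share food and microbes, so compare cage means or fit a model with cage as a random effect.
6. Convert the estimated log difference and its confidence interval back to a fold change, and plot the individual mice with their cages marked.
7. State that the uninoculated controls were blank, which supports attributing the colonies to your strain. Specify that loads are per gram of wet feces, if that is what you weighed, since fiber can alter stool bulk and water content.

If the interval excludes no change, report lower fecal counts on the high-fiber diet.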